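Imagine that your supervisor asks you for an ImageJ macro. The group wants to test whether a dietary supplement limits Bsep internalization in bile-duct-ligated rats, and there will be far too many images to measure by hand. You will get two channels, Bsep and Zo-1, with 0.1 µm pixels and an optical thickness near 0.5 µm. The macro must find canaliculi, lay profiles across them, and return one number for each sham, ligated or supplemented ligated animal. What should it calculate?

Most of you would have it read the middle of the canaliculus. That choice costs you. Divide the center by the cytoplasm, and you detect internalization, but with less separation than you could have. Divide it by the junctions, and you miss the change. Even the appealing fraction of total signal inside the canaliculus discriminates much less well than the score we are about to build. If a thin slice makes open lumen look like microvilli that have lost Bsep, you can see why the middle would disappoint.

So have your macro measure at the junctions. First, it should find straight, unbranched canaliculi and lay perpendicular profiles across them, eight microns long and three pixels wide.

Second, it should inspect Zo-1, and only Zo-1. Accept a profile when its two peaks lie 0.8 to 2.5 microns apart, their heights are within fifteen percent, the valley is below twenty percent of the lower peak, and the tails are flat.

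Third, sort what remains, giving peak symmetry and valley depth equal say, and save the best twenty to thirty from each image. You will be tempted to skip this, having already filtered. Please keep it. It sharpens the separation, and without it your ratio can report a difference between two control animals.

Fourth, switch to the Bsep channel. Add up the signal in a five-pixel window on each Zo-1 peak, and call that M. Add five pixels of cytoplasm close to the membrane on each side, and call that N. Add ten pixels deeper in each cell, and call that F. The center gets no window.

Finally, calculate M/(N + F), which goes down as Bsep is internalized. Had you drawn the lines yourself, I would tell you to use whole-profile variance. Your macro selects them automatically, so have it average M/(N + F) for each rat, and judge the supplement on that.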